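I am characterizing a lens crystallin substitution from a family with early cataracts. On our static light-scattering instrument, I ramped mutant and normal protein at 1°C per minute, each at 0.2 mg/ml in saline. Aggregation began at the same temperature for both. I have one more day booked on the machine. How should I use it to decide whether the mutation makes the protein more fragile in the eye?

Run both crystallins again in saline alone and in saline containing 30% (w/v) Ficoll, keeping protein concentration and ramp rate identical. The lens is packed with macromolecules, which promotes association, and a dilute sample can conceal a defect that emerges under such crowding. Replicate all four conditions and subtract each medium's scattering blank. Then calculate mutant onset minus normal onset within each medium. Ficoll may shift both proteins, so the informative result is whether that gap becomes more negative. It may not, but your saline ramps alone cannot clear this mutation.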